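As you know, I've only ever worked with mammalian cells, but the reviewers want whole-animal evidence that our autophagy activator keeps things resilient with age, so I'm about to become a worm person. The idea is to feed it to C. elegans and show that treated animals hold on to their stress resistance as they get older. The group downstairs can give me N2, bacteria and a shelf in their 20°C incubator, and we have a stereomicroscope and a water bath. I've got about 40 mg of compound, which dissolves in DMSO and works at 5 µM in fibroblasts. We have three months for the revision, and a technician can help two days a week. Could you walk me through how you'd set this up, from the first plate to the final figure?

I'd treat from adulthood and measure heat shock survival at several ages.

1. Spend two weeks learning to pick and growing N2 on NGM agar with OP50. Borrow a pick and plates, and never let stocks starve.
2. Pilot in weeks 3 and 4. Try 5, 25 and 100 µM in agar, since worms absorb drugs poorly, with 0.2% DMSO throughout. Choose the highest dose that leaves feeding and movement normal. Use killed bacteria to prevent drug metabolism. At molecular weight 400, your 40 mg makes only one litre at 100 µM, so use 35 mm plates.
3. Meanwhile, calibrate the heat. Submerge sealed plates at 35°C for two to six hours, seeking roughly 70% survival in young controls. Resistance can hold or rise for several days before falling, so day 1 alone is an unsafe baseline. This varies between labs and assays, so check untreated worms on adult days 1, 3, 5, 8 and 12.
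4. Run three staggered cohorts in weeks 5 to 9. Synchronize by timed egg lay, start treatment at L4, and transfer daily during egg laying, then every other day. Adding 25 µM FUdR from adulthood saves transfers, but FUdR can raise heat survival and mask an early decline, so check the early ages without it.
5. Heat 60 fresh worms per group on day 1, at your pilot's peak if that comes later, and at two ages on the decline, setting up 50% extra for losses. Score touch response 24 hours later, on plates your technician has coded.
6. Plot survival against age, showing each replicate, and test the treatment by age interaction from that peak onward, since your claim is slower decline.

Keep the remaining weeks for repeats, or for testing whether atg-18 mutants lose the benefit.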